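To measure how well a light-activated coating disinfects water, researchers count the bacteria left in suspension. Uncoated rough plastic seems the natural control, but it removes many cells itself, probably by adhesion, which the coated surface largely avoids. Subtracting that loss shortchanges the coating.

To measure nonspecific killing by the kinase inhibitor IPA-3, researchers use its inactive isomer. In certain leukaemia lines the isomer is the deadlier compound, for unexplained reasons, and so gives an inflated background. Both comparators produce the very outcome being measured.

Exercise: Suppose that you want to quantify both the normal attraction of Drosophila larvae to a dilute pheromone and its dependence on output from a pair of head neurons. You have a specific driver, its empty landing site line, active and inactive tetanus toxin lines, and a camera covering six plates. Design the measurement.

Solution: The tempting design lets a disabled reagent double as the untreated state. Its own effects would then be mistaken for normality. Like the bare plastic and the isomer, inactive toxin may shift the readout towards the treated value, making normal attraction and the full deficit look smaller.

Larvae expressing it can in fact score between non-expressing and silenced animals, so treat their score as a possible underestimate. Unlike those two backgrounds, however, this one remains useful to subtract, provided that the toxins are comparably expressed. Run three matched groups together: UAS-TNT with the empty site (B), driver with inactive toxin (I), and driver with active toxin (T). Include driver-only larvae as a GAL4 check. Report B as normal, I − T as synaptic block, and B − I as loss without cleavage, giving Tukey intervals for the differences.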